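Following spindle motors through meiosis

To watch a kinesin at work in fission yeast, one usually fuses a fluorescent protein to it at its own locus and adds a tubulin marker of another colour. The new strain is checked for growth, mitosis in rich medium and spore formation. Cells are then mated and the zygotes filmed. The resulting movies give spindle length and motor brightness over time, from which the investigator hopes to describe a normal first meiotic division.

None of these strain checks looks at a meiosis I spindle. Even spore counts say little, because faulty spindles often complete division. Expect a partial version of the motor's mutant phenotype in meiosis I despite clean controls. Pkl1-3×GFP, for example, can look normal in rich-medium mitosis yet cause a shorter, longer-lasting meiotic metaphase spindle and anaphase protrusions in virtually every zygote.

Film tagged and untagged cells in rich-medium mitosis, mating-medium mitosis and meiosis I, so that medium and division type can be told apart. Take stacks each minute for three to four hours, through spindle breakdown, and score the mutant's characteristic defects directly. Compare duration, length, velocity and defect frequency separately for assembly, metaphase and anaphase, using about 20 cells per group to detect large shifts.

Quantify the motor only in a phase that matches the control, dividing background-subtracted, integrated GFP by tubulin signal on sum projections. Study affected phases with untagged strains or another tag. Few constructs have been characterized, so each new fusion needs this comparison.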